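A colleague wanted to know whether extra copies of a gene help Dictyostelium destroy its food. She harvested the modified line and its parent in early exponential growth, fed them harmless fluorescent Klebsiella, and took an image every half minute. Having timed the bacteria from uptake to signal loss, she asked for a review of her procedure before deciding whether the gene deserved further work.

This procedure could miss a real improvement. Sparse parental cells already destroy Klebsiella within 3–5 minutes, leaving almost no time to save. She should repeat it with a deliberately slowed control. Using the parent alone, she should find the lowest harvest density within 2–5 × 10⁶ cells/mL that gives a median of 15–20 minutes while preserving movement and feeding, since strains may respond differently. Both lines must then be harvested at that density, because a denser parent would flatter the modified line. Any advantage she finds applies to dense cultures.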